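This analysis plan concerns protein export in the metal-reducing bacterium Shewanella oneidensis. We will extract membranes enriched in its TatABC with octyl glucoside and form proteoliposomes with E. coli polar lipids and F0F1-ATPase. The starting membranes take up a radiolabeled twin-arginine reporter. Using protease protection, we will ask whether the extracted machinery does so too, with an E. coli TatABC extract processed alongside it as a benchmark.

The primary comparison will be each preparation with and without added MPIase. E. coli Tat needs this glycolipid, which is poorly recovered during reconstitution even from active membranes. Without it, our benchmark would probably fail and a Shewanella negative would be uninterpretable. The requirement comes from a single laboratory and is untested in other organisms, so this pairing will check whether it applies.

Donor liposomes will carry purified E. coli MPIase and dioleoylglycerol, both at 25% relative to phospholipid. Control donors will carry dioleoylglycerol as their only additive. We will combine proteoliposomes with donors at a 4:1 phospholipid ratio, making the final level of each additive 5%. Three cycles of freezing, thawing and sonication will precede extrusion at 0.4 µm.

After ATP-driven uptake and proteinase K digestion, we will calculate the loading-corrected fraction of input protected. Uncleaved reporter will be included, because leader peptidase may be too dilute to process it. We will accept protection as transport only if it requires TatABC, F0F1 and the arginine pair, and is abolished by protonophore or detergent.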